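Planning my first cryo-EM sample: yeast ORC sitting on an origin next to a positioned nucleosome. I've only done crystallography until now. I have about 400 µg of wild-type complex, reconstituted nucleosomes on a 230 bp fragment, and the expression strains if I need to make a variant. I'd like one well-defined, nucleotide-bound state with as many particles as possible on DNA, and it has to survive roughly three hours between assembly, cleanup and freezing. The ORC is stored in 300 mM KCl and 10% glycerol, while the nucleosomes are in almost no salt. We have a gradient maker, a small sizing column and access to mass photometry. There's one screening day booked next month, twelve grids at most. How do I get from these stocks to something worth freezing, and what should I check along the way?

I'd use wild-type ORC with ATPγS, which supports origin binding while limiting turnover, and clean up on the sizing column. Your 400 µg is about 1 nmol, enough for several attempts.

Mix roughly 1 µM nucleosome with a 1.5-fold excess of ORC in 50 to 100 µl, adding ORC gradually. Aim for 25 mM HEPES pH 7.6, 100 mM KCl, 5 mM magnesium acetate, 1 mM DTT and 1 mM ATPγS, counting the salt that ORC brings. Incubate for 20 minutes at room temperature, spin, and run the column cold, ideally Superose 6, with nucleotide but no glycerol.

Rehearse this beforehand, checking native gels and mass photometry immediately and at three hours. Expect about 660 kDa, versus 410 for ORC and 250 for the nucleosome, although dilution for photometry can dissociate complexes. If it falls apart, crosslink with 0.05% glutaraldehyde for 10 minutes on ice and quench with Tris before the column. GraFix is the fallback, but needs an overnight spin and glycerol removal. If occupancy is poor, try more ORC or slightly less salt before making a variant. The usual hydrolysis-defective mutant, Orc4-R267A, can lose ATP-stimulated origin binding and leave fewer particles on DNA, so use it only if it matches wild type in a gel shift in your buffer.

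Check negative stain, then freeze 3 µl at about 0.3 to 1 mg/ml. Split the twelve grids between native and crosslinked samples, with two concentrations on holey grids and a more dilute sample on thin carbon or graphene oxide, each at two blot times.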